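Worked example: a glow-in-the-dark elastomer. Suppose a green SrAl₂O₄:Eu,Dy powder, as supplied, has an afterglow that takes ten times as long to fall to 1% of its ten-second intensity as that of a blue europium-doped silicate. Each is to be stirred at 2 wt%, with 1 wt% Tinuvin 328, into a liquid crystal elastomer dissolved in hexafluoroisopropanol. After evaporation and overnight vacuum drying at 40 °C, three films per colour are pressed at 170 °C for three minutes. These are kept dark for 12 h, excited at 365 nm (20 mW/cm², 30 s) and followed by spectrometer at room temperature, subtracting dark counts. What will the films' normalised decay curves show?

I start with where the afterglow comes from. The europium centres and traps lie inside inorganic crystals, so their release kinetics should carry over into a polymer unless processing changes the crystal interiors or greatly changes how the traps are filled.

Could processing do that? Strontium aluminate is vulnerable to water, and hexafluoroisopropanol is a weakly acidic alcohol that can carry some moisture. However, a casting step in reasonably dry solvent is much milder than prolonged soaking in water, and I would expect surface attack at most. That would mainly cost brightness, which normalisation removes. To erase a tenfold lead, it would have to alter the traps through most of each grain. Three minutes at 170 °C is far below the temperatures that appreciably oxidise the europium, and merely empties traps that are later refilled. Quenching by the polymer reaches only nanometres into grains that are typically micrometres across.

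The Tinuvin deserves a thought because it absorbs at 365 nm. At 1 wt%, I estimate that the excitation penetrates only some tens of micrometres, leaving deeper particles poorly charged. The films will therefore be dimmer, and partial charging can change the decay shape somewhat. Still, the dose of 0.6 J/cm² is generous for particles near the surface, which will dominate the signal. Both colours experience the same filter, and it absorbs little of their visible emission. I see no reason for it to cancel a tenfold difference.

I expect both sets of normalised curves to show a fast initial drop followed by a long, non-exponential tail, broadly like their parent powders. The green films should persist much longer than the blue, taking on the order of ten times as long to reach 1% of their ten-second intensity, although the factor need not be exactly ten.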